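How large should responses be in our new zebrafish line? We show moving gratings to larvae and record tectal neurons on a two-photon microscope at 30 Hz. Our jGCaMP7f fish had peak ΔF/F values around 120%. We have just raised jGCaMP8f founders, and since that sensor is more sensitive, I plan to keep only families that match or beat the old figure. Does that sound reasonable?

What stands out is jGCaMP8f paired with 30 Hz grating recordings. Its brief peaks fall between frames, and it probably accumulates less signal during sustained firing. In mouse V1 under those conditions, expect roughly 0.4 times the jGCaMP7f peak (8m gives 0.85, 8s 1.9), despite stronger single-spike signals from all three. Your rule could discard good families.

Pencil in 120% × 0.4, about 50%, but the ratio may differ in fish. Measure it in healthy larvae of both lines with identical stimuli, frame rate and analysis, then set cutoffs from jGCaMP8f controls.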